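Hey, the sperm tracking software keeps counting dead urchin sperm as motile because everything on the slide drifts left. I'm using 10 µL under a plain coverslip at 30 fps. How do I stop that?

Swap the plain coverslip for a fixed-depth counting chamber, 10 or 20 µm deep. Your coverslip is probably floating on the drop, and the software reads the flow as swimming. Load the stated volume, wipe excess from the inlet, and wait 10 to 15 seconds, keeping the time from activation constant. Without chambers, rest the coverslip on thin spacers and seal the edges with petroleum jelly.

- If it still drifts left, level the stage and block draughts from vents or fans.
- Once the flow is minimal, record heat-killed sperm and set the motility cutoff just above their velocity. Use average path velocity, because urchin sperm circle near glass and straight-line velocity would reject good swimmers.
- Record at 60 fps or more if you can. That won't cure drift, but 30 fps tracks fast, curved paths poorly.
- If live sperm stick to the glass, add about 0.1% BSA to the seawater.

For existing videos, subtract the median movement of dead sperm or debris from every track, frame by frame, and reclassify. This is safer than a high cutoff, which also discards slow swimmers.

You've fixed it when killed sperm read near zero and an equal mix of live and killed reads about half the live value.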